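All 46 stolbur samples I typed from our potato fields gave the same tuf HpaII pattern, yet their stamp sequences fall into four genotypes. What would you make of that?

That is a normal result, and the two markers do not conflict. The tuf gene is conserved, and HpaII samples only a few sites within it. The stamp gene encodes a surface protein under diversifying selection, so one tuf type commonly contains several stamp genotypes. You most likely have four strains sharing one HpaII profile, probably tuf-b in potato, which you can check against your reference digest.

To get more from the data, I would do three things:

- Check that the distinguishing bases are clean in both directions, especially for any genotype seen once or differing by one base. Double peaks can indicate mixed infection.
- Compare the four with published stamp genotypes and plot them by field. Their clusters can hint at different reservoirs or vectors, which you could test by typing nearby bindweed, nettle and planthoppers.
- Sequence tuf from one or two samples per genotype, since HpaII cannot separate tuf-b1 from the nettle associated tuf-b2, or from tuf-d. If one of your stamp genotypes is STOL, the usual partner of tuf-d in beet, check those samples with a separate TaiI digest, which distinguishes tuf-d from tuf-b.

You can report one tuf HpaII profile with four stamp genotypes, giving the counts for each. Add vmp1 or secY only if you need finer resolution for tracing sources.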